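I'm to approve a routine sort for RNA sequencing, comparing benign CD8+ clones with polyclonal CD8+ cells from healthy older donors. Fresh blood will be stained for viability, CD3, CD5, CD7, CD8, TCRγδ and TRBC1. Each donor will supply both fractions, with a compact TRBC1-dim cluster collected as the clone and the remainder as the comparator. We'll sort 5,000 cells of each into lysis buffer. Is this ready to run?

Variation between donors would ordinarily be my first concern, but the fractions are paired within each person.

What bothers me is that the sorting signal is also the sole evidence for what has been sorted. Cells cut from one slice of an axis are bound to look alike on it. If the slice is neither clearly positive nor clearly negative, and the alternative type is unstained, they could easily be a mixture.

Dim subsets often arise artefactually when TRBC1 is stained alone, and people without T-cell malignancy have them too. Nobody has established why. We could end up comparing two polyclonal fractions and publishing their differences as a signature of clonal expansion.

It isn't ready, since those clusters are indeterminate for clonality. I'll ask for a preliminary tube from each donor containing both TRBC1 and TRBC2. We'll define candidate CD8+ αβ populations by other markers, such as reduced CD5 or CD7, and collect at least 200 events in each. Background cells must divide clearly, and the candidate must show over 85% of one isoform, a cutoff we'll check on our controls. I'll book the sorter for donors who pass, using those independent gates.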